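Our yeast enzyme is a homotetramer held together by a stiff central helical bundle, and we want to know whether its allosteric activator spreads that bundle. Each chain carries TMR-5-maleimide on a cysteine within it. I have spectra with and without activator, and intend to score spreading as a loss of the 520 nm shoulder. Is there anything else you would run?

Run fluorescence anisotropy, because spreading might actually enlarge that shoulder by giving short-tethered dyes room to stack. Compare enzyme carrying 0.05–0.1 and 0.4–0.6 dye per chain, with and without activator. Energy transfer between nearby dyes depolarizes their emission, so spreading should lift the heavily labeled sample's anisotropy toward the sparse value. Accept this only if sparse anisotropy stays steady and mean lifetimes match throughout, since quenching also lifts anisotropy. Reversed stacking is thinly documented, so check the shoulder in known conformations and use it only to identify states.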